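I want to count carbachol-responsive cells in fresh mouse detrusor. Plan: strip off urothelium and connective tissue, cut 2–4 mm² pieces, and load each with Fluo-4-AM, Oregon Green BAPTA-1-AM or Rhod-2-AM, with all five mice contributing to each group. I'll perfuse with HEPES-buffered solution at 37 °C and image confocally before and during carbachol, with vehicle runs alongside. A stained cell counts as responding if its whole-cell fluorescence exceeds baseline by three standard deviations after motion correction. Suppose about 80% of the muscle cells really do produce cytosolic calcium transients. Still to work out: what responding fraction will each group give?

Rhod-2-AM carries a positive charge, so it tends to accumulate in polarised mitochondria, where it is cleaved and trapped. Fluo-4 and Oregon Green BAPTA-1 stay largely cytosolic under ordinary loading conditions. A cell can therefore look well stained with Rhod-2 while little of its signal comes from the cytosol.

Would that change a yes-or-no count? Mitochondria take up calcium during large transients, and some dye will remain cytosolic, so strong responders may still cross threshold. Brief or small transients, however, will be diluted by mitochondrial fluorescence in the whole-cell average. Those cells enter the denominator because they are stained, then get scored as silent. Nothing in the plan favours cytosolic Rhod-2 loading, and neither vehicle runs nor sharing mice across groups corrects this.

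I expect Fluo-4 to give close to 80%. Oregon Green should be similar, perhaps slightly lower because of its brighter baseline and smaller dynamic range. Rhod-2 will probably give a lower fraction, possibly far lower, although the figure depends on how the dye partitions and cannot be predicted from this plan. That shortfall would not mean fewer cells responded.

I'll use Fluo-4 for the count. If I need a red indicator, I'll first check for diffuse staining, compare it with a mitochondrial marker, and co-load Fluo-4 to see whether cells silent in red are responding in green.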